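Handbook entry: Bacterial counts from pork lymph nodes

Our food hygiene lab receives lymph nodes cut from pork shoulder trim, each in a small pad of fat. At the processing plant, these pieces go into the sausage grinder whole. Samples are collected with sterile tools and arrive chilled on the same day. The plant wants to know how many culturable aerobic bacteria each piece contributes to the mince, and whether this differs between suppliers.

Use an ordinary plate count. Node cultures mislead when they are taken as proof of entry into lymphoid tissue, because bacteria on the capsule and in attached vessels also form colonies. That claim needs stained sections. Here the entire piece is ground into the product, so every compartment belongs in the count.

1. Weigh each piece with its fat, so that the sample matches what enters the grinder.
2. Cut it up aseptically and homogenize it in sterile diluent to release the bacteria. Record the total volume for the calculation.
3. Plate tenfold dilutions in duplicate, so that at least one dilution is countable. Include a diluent blank to reveal contamination.
4. Incubate all samples under the same standard aerobic conditions, because time and temperature affect recovery.
5. Divide the mean colony count by the volume plated, then multiply by the dilution factor and total homogenate volume. This gives colony-forming units per piece.
6. Divide by sample weight and compare suppliers across several deliveries, since both piece size and batch can affect the load.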